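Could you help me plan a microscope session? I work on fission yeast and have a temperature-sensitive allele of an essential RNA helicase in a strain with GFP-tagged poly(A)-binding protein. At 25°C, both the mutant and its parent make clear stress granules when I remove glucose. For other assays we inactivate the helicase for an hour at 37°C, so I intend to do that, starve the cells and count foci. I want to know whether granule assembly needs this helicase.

Change the hour at 37°C first. In budding yeast, that treatment can itself suppress the granules induced by glucose removal. If your cells behave similarly, the heated mutant will look defective beside an unheated sample, while a real defect could vanish beside an equally suppressed parent. The evidence is limited and the timings are not established in fission yeast, so let your parent strain set the schedule.

1. Grow the parent to mid-log phase at 25°C. Resuspend portions in glucose medium prewarmed to 37°C for 10, 20, 30 or 60 minutes, and leave one unheated.
2. Wash half of each portion into glucose-free medium and half into glucose medium, both at that portion's temperature. Image at the earliest time you normally see clear granules, which is about 10 minutes in budding yeast.
3. Calculate induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. You need the starved samples because clean fed controls cannot reveal suppression.
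4. Choose the shortest hold, starting with 10 minutes, provided induction stays near the unheated value. If granules are sparse, shorten or cool the hold. Starving longer can let granules resolve or a slow mutant catch up.
5. Run both strains, shifted and unshifted, fed and starved. Score at least 100 cells per condition blind in each of three biological replicates.
6. Test the genotype-by-temperature interaction. The helicase is implicated if shifting costs the mutant substantially more induction than it costs the parent.

A brief shift may leave your helicase active. If the mutant looks normal, try an hour at a semi-permissive 33°C or depletion without heat, checking the parent under that treatment too. Confirm loss of protein or activity before concluding that the helicase is dispensable.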